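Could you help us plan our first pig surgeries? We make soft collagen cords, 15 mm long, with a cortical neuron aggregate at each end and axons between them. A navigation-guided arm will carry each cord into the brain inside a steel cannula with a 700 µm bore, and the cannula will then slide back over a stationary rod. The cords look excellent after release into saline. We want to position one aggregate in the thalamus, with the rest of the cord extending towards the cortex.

Bores as narrow as 420 µm can admit brain while advancing, so assume yours can too. That tissue can ram the cord against the rod before release starts, which a saline test cannot reveal.

Give the cannula a breakaway cover. Choose close-fitting, thin polymer tubing, long enough to grasp above the skull, with bare shaft above it for travel. Close the end in a bag sealer, leave 0.5 mm of seal, and cut through it three times along the tube's axis. Tune it in gel at your full depth until it stays shut going in yet splits under light traction.

Load the thalamic end nearest the opening and add the sterile cover. Incise the dura, reach the target, and lock the cannula. Draw the cover upward to rupture it, and only then back both out while a separate arm holds the rod.

This rests on sparse rat experience and enlarges the track. Revalidate at your scale by collecting a few brains immediately and checking cleared slabs for separate aggregates joined by extended axons.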